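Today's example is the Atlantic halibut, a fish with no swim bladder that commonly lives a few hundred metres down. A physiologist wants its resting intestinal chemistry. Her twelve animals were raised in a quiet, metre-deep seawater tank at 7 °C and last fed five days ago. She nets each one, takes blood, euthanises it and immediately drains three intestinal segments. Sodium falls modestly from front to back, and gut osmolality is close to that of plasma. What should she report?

Most of you would average each segment and call that the resting profile, and here you would be right.

When would we hesitate? We would worry if the fish had just been dragged up from deep water. A few minutes on a line probably forces seawater into the intestine, even without a swim bladder. The front gains sodium and chloride, its magnesium is diluted, and you get something that looks like absorption. Such fish need to recover at habitat temperature before they can give you resting values.

But look at where her halibut came from. They grew up in a metre of water and were never hauled anywhere. They were already cold, quiet and fasted, so a recovery period would add nothing. The agreement between gut and plasma osmolality is just what we expect at rest.

She should go ahead and calculate each segment's mean and confidence interval, then test the segment effect, allowing for three samples from each fish. If the sodium decline holds up, she can report it as the resting gradient under her rearing conditions.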